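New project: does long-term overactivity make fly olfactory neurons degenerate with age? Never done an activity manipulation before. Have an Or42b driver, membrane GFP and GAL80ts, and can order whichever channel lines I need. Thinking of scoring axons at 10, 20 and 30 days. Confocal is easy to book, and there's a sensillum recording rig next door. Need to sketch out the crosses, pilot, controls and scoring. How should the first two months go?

First prove that your channel increases firing. I'd pilot TrpA1 and NaChBac, favouring TrpA1 because prolonged NaChBac expression can suppress spiking. In Kenyon cells, axonal calcium can look normal despite this. Your neurons may differ, so count spikes on the sensillum rig.

- In weeks 1 to 4, order lines and combine Or42b-GAL4 with membrane GFP, adding GAL80ts for NaChBac. Practise recording ab1A neurons with ethyl acetate.
- In weeks 5 to 8, cross to each channel and background controls at 18°C, allowing three weeks for development.
- Shift young adults to 29°C. Record at that temperature after one and seven days, trying intermittent warming if TrpA1 firing fades.

Start ageing cohorts around week 8, with ten brains per genotype and age, a day 0 baseline, and no-channel controls at 29°C, since heat accelerates ageing. Recheck firing at each scoring age. Score axon fragmentation, DM1 volume and antennal cell counts blind, as dimmer GFP alone doesn't establish degeneration.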